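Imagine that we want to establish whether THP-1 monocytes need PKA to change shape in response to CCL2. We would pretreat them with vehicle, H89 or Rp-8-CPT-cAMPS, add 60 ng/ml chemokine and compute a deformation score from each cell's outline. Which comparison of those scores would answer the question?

A score at dose c combines resting shape with an induced change: S(c) = S(0) + Δ(c). Drugs can alter either term, so calculate Δ(c) = S(c) − S(0) within each treatment.

Inhibition, Δvehicle(c) − Δdrug(c), can itself depend on c. In CEM cells, Rp-8-CPT-cAMPS misses PKA-dependent deformation at high CXCL12 but inhibits partially at about one-third that dose. One high dose therefore cannot exclude PKA.

For monocytes, where this is unproven, begin with 0, 20 and 60 ng/ml, holding the antagonist at 200 µM for 30 minutes. Verify a clear Δvehicle(20), then count a smaller Δdrug(20) as inhibition.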